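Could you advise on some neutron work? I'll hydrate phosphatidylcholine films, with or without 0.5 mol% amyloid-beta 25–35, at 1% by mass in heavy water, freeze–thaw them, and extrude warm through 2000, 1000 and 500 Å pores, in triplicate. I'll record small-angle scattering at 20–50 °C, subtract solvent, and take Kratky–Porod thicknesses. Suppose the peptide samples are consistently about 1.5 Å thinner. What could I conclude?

I'll follow the lipid through the preparation. It first swells into stacked bilayers, which freezing and thawing break up, and is then pushed while fluid through successively smaller pores. After the 500 Å step it should be almost entirely in single bilayers. Could it restack while waiting for the beam? Stacks would give a Bragg peak near 0.1 Å⁻¹, whose flank could distort the Kratky–Porod slope. A 1.5 Å shift is only about 4% in thickness, or 8% in slope, so appreciable stacking could matter. But at 1% lipid in heavy water, small extruded vesicles usually stay unilamellar over a measurement, and enough stacking should show as a shoulder or a bent plot. I think it is an unlikely explanation for a steady offset across preparations and temperatures.

Next the membrane cools, waits and is warmed again. If the lipid is saturated, it may cross its melting transition, and the peptide could shift that transition or favour flat discs in the gel state. A shifted transition would give a difference concentrated near the melting temperature, however, rather than a consistent one from 20 to 50 °C. Broad discs still scatter as sheets over the thickness-sensitive range, and such a shape change should be evident at the lowest angles.

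The peptide, meanwhile, may partly aggregate or stay on the filters. Losing it would tend to shrink the effect. Its own scattering is also too weak to be a likely source, since it makes up only about 0.6% of the membrane volume.

I would conclude that adding the peptide reduces the average bilayer thickness seen by neutrons by about 1.5 Å under these conditions. I would fit the same linear range for both samples and show the full curves. The result is consistent with looser packing or deeper water penetration, although it doesn't establish where the peptide sits or whether it forms pores.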